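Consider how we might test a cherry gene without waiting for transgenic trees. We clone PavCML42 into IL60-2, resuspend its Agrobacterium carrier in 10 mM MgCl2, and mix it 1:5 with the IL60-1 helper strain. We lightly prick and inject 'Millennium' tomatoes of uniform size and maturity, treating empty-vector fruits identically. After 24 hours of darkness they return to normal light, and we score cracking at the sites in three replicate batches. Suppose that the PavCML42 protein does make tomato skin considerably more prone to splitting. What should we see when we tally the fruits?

My first thought is that the injection could split the tomatoes by itself. A puncture concentrates stress in the skin, and added liquid raises the local pressure, so I expect some cracks without any cherry protein. However, the empty-vector fruits receive the same wound, liquid, bacteria and dark period, and they are matched for size and maturity. Injury therefore sets a shared baseline. To hide a considerable effect, it would have to crack nearly all the controls, which seems unlikely with light pricking and a modest volume. It might even help reveal weakened skin by giving cracks somewhere to start.

I also wonder whether transient expression would arrive soon enough, and in the right place. The IL-60 system is suited to tomato, the helper is included, and scoring at the injection sites examines the tissue most likely to express the gene. Expression and changes to the wall should take a few days, so splits appearing immediately would be mechanical. Patchy expression could shrink the difference, but I see no particular reason for it to erase a strong effect.

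I expect the tally to show a clearly higher proportion of cracked fruits with PavCML42 than with empty vector, in the same direction across the three batches, with the gap developing over the days after their return to light. Some controls will probably crack, and some PavCML42 fruits will stay intact. That excess would support the gene promoting splitting in tomato skin, making it a good candidate to follow up in cherry.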